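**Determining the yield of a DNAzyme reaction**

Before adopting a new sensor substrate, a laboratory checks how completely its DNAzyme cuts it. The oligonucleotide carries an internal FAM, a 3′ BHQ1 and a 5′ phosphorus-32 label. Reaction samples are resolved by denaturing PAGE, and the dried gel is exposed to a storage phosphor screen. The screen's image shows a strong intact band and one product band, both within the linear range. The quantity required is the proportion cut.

Had these bands been measured by FAM fluorescence, their relative brightness would need calibrating within the gel. Much of BHQ1's quenching can be lost in a denaturing run, probably through chemical change, making distance-based or solution-based corrections report too little cleavage.

Here the screen records radioactive decay, which is unaffected by the quencher's condition. A labelled molecule contributes the same signal whether cut or intact. The ordinary calculation is therefore correct: subtract background, then divide the product counts by the sum of product and intact counts in that lane.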